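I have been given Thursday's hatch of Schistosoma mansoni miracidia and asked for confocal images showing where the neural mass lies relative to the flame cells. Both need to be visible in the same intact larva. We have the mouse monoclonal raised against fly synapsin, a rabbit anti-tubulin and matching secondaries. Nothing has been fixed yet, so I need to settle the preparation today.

With two labels in one animal, the more fragile target has to set the conditions, and here that is synapsin. If I only wanted flame cells, a quick fix and Proteinase K would be attractive. But the enzyme weakens synapsin labeling, probably by cutting up what the antibody recognizes. The detergent-only preparation used for cercariae also works in miracidia, so I will use that.

I'll mix the larvae vigorously with an equal volume of 8% formaldehyde in artificial pond water and leave them for a full 2 hours. After a rinse in PBS with 0.3% Triton X-100, they get 20 minutes in 1% SDS in PBS, with no enzyme at any point. Then I'll rinse, block and give each antibody layer a night at 4 °C, washing for over 2 hours in between.

I must judge the slides on the neural mass itself. In cercariae, a mere five-minute digest often wipes out tubulin signal in nerves while the flame cells still shine. If synapsin comes out dim, I'll try a peroxidase secondary with tyramide amplification.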